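When does "no response" mean "not yet"? Some cancer cell lines seem resistant to an inhibitor of the enzyme MTAP at six days, when a sensitive reference line already responds. By twelve days they are highly sensitive, possibly because making extra enzyme protects them only temporarily. A deadline taken from a quick responder makes slow ones look unresponsive.

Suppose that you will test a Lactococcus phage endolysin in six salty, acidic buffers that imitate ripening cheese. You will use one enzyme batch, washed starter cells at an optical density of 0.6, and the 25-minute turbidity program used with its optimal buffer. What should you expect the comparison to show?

The optimal buffer is your reference line, and the cheese buffers are the potential late responders. Some may give flat traces, tempting you to declare the enzyme useless in cheese, where it would have weeks to act.

Endolysin curves can be sigmoidal, and unfavourable buffer can lengthen the lag. An impaired enzyme may wait over an hour before lysing rapidly. Whether this one does needs checking:

1. Keep enzyme concentration equal, and include enzyme-free cells in every buffer.
2. Read every minute for at least three hours, extending unfinished curves.
3. Correct for control decay, and fit a sigmoid to completed curves.
4. Report lag and maximal rate separately for each buffer. For flat traces, state the duration and dose tested.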